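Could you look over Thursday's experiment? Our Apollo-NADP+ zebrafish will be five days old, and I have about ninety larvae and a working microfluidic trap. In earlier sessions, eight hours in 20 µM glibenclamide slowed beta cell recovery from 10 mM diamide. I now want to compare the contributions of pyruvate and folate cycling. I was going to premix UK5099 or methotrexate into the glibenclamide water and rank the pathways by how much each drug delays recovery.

Leave the inhibitors out of the premix. After seven hours of glibenclamide, spike in 50 µM methotrexate, 200 µM UK5099 or vehicle, and image an hour later. Stagger the larvae so everyone gets those intervals. Methotrexate given from the outset can produce a false negative, perhaps because it inhibits NAD kinase and prevents stress from building a larger NADP+ pool.

Use your remaining fish for an eight-hour methotrexate arm and unstressed groups with and without the drug, aiming for 10 to 15 each. Spread imaging over several clutches so ages stay matched.

Ranking by delay would also overlook folate. After five minutes of baseline, five of diamide and ten of washout, calculate the anisotropy difference r(20 min) − r(5 min). Let the recovery fit find its own plateau and take the half-time relative to that. UK5099 should lengthen the half-time, whereas late methotrexate should leave recovery unfinished at a similar pace.

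Verify that resting values and diamide drops are comparable, and treat the kinase mechanism as provisional without NADP pool measurements.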